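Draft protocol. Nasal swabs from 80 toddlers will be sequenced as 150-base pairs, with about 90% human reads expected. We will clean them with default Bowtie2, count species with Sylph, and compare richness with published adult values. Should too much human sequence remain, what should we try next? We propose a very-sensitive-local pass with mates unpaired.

Comments. The fallback changes what gets discarded just before a count. Anything detected on scant evidence can vanish when a little of that evidence goes, yet it counts as much as the commonest item.

Here the scant evidence belongs to rare species, and toddlers could look impoverished beside adults through processing alone. The pass may remove real bacterial reads, or human reads supporting false calls, so neither count is known to be right.

Expect it to cut Sylph richness by about two-thirds, even after default cleaning. Measure that effect as follows.

1. Keep the input reads under controlled access.
2. Filter against T2T-CHM13 with each setting, retaining pairs only when both mates survive.
3. Profile identically, and calculate each swab's loss as 1 − (sensitive count / default count).
4. Reprocess the adult data to match, and report the comparison under both filters.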